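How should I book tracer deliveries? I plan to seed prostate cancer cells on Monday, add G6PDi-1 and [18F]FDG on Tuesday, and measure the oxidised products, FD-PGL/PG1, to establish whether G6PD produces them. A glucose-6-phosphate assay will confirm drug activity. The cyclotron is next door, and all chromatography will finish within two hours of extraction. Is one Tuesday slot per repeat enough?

Best answer: Fluorine-18's short half-life is no obstacle with so quick a turnaround. What threatens the timetable is that your control verifies one reaction while your experiment follows another. An inhibitor may treat a substrate mimic differently, or change its traffic through the cell. You could therefore confirm the drug on glucose-6-phosphate, see no loss of fluorinated product, and wrongly rule G6PD out.

G6PDi-1, like DHEA, can drive uptake and FD-PGL/PG1 up, although knocking down G6PD brings the metabolite down and knocking down its relative H6PD has little effect. Nobody is sure why, and labs get differing results, so leave time to check yours.

Transfect separate G6PD and H6PD knockdowns on Tuesday and book tracer for Friday, about 72 hours later, adjusting that interval by immunoblotting both proteins. Meanwhile, assay lysates with FDG-6-phosphate as well as glucose-6-phosphate, with and without drug. Label all groups together, and let the knockdowns decide the attribution.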